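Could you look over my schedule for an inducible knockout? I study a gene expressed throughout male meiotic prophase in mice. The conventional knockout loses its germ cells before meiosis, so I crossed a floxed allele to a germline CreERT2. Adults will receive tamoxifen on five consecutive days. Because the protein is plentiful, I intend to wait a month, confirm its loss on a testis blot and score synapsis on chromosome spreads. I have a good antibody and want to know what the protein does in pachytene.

Change the collection date before anything else. Even a plentiful protein can disappear from spermatocytes within days, with no division needed. If those cells die and deficient precursors cannot replace them, the pachytene cells left after a month will mostly have escaped deletion. The germ cell loss in your conventional knockout is a warning of this.

1. Run a pilot at 0, 2, 4, 6 and 8 days after the final injection, with tamoxifen-treated controls. If mice are limited, keep the first three dates.

2. Count target cells per tubule cross-section. Use peanut agglutinin for staging, SYCP3 with H1t for mid-to-late pachytene, and TUNEL to see where cells die. Spreads supply only proportions and can hide a shrinking population.

3. Co-stain with your antibody, and record the negative fraction in zygotene and pachytene separately. Your blot cannot distinguish less protein per cell from fewer cells.

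4. Multiply target cells per tubule by their negative fraction to obtain the usable yield. Take the earliest date when most are negative and counts are still close to those of controls. Holding out for complete depletion may leave nothing to score.

5. Look for pachytene counts and the pachytene negative fraction falling together while zygotene cells stay negative. That pattern suggests death or an upstream block. Efficiency varies, so stain every mouse in the main experiment too.

6. Establish when your cells lost the protein. Pachytene takes about a week, so cells late in that stage on day 2 entered it before dosing finished. If day 0 zygotene cells still have the protein and normal RPA2 foci, a synapsis defect probably reflects failed maintenance.

Pencil in day 2, but let the pilot decide, since that estimate rests on little evidence. Extend the series if counts stay level and depletion is still improving.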